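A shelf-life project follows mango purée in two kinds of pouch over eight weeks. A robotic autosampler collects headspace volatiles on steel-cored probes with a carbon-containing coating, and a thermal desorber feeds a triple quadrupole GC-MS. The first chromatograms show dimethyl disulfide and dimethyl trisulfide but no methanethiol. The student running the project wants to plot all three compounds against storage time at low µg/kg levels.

**Question 1. Can she plot methanethiol as absent and accept the other peaks?**

No. Even a selective detector sees only what the sampler delivers. A probe built on steel can fail to deliver methanethiol despite containing carbon, and may raise polysulfide signals. Thiol oxidation on the metal could account for both effects, although this has not been established. Large trisulfide peaks therefore do not prove good recovery.

**Question 2. How should she collect and run the samples?**

Above all, she should replace the probe with a thin-film SPME device and a single glass-jacketed PDMS stir bar, combining surface area with capacity.

She conditions them at 230 °C under nitrogen for an hour, or three between uses. Both hang at a set depth above 3 g of purée and internal standard in a sealed 20 mL vial. Extraction takes 150 minutes at 40 °C. The purée stays still, an untested safeguard against oxidation.

Both devices enter one tube, desorbed splitless at 50 mL/min. A usable, unoptimized program holds 30 °C for 1.5 minutes, climbs at 100 °C/min, and holds 240 °C for five minutes. A Tenax TA trap collects at −10 °C, then spends five minutes at 240 °C, injecting splitless onto a 60 m wax column.

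**Question 3. What must she establish before trusting the curves?**

She must show that her film and detector work, because evidence is narrow and other laboratories have had mixed outcomes. She compares 60 to 180 minutes, stopping once signals level or precision deteriorates. She confirms recovery near 10 µg/kg and spikes methanethiol separately, since mixtures mask conversion to polysulfides.

She then calibrates in mango, anticipating a thiol response around 70 to 100 times weaker. With slope S and standard deviation σ of the lowest standard's response, detection and quantitation limits are 3σ/S and 10σ/S. Points below 5 µg/kg require confirming spikes.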